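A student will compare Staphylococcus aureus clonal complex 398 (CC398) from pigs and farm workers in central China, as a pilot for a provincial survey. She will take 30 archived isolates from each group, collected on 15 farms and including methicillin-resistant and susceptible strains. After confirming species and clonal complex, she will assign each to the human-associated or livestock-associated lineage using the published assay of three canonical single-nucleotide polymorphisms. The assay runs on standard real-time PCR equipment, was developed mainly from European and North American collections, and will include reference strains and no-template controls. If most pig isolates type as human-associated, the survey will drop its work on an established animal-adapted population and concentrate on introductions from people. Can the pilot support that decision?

Thirty isolates per group across 15 farms is modest, and isolates from one farm may be related, but it could reveal a large majority. Including susceptible strains avoids a bias towards resistant clones, and your controls should catch technical failures. The harder issue is what a correct “human-associated” call would mean.

The three polymorphisms mark branches of the CC398 family tree and do not measure host adaptation. They predict host association in Europe and North America because the livestock population there largely descends from one branch, which emerged from a human-associated background. Your decision requires that any established pig population in central China also belongs to that branch.

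Nothing in the plan establishes this. China's pigs have their own history of breeding, trade and antibiotic use, and CC398 could have become established in them independently. Such a population would retain the human-associated alleles, however long it had circulated in pigs. The assay would then work perfectly, the reference strains would pass, and you would abandon work on the very population you wanted to find.

The worker isolates would not resolve this, because matching types are expected whether people infect pigs or pigs infect people. More isolates would not help either. You need to know whether the pig isolates form their own clades spanning farms, or are scattered among human strains as repeated introductions would predict. Loss of the human immune evasion genes and gain of livestock-associated resistance genes would be supporting evidence.

As designed, the pilot cannot support that decision. Sequence the genomes of the 60 isolates and place them in a phylogeny with public Chinese and international CC398 genomes, including those from people without livestock contact. Keep the animal-adapted population in the survey's scope until that analysis is done.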